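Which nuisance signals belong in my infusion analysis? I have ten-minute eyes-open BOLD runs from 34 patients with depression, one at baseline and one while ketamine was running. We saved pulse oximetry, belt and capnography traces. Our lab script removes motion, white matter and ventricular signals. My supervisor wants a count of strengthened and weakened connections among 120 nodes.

Include noise components from spatial independent component analysis (ICA), fitted together with motion and your physiological traces. Under ketamine, tissue or physiological regression alone can leave artefacts and show mainly strengthening, whereas ICA cleaning can show mainly weakening. Report your counts with and without ICA, calling only shared changes robust, since neither version is ground truth.

Also give your lab's model phase-randomised copies of the ICA and physiological regressors, each correlating below 0.1 in magnitude with its source. If strengthening still dominates, the number of regressors does not explain a reversal.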